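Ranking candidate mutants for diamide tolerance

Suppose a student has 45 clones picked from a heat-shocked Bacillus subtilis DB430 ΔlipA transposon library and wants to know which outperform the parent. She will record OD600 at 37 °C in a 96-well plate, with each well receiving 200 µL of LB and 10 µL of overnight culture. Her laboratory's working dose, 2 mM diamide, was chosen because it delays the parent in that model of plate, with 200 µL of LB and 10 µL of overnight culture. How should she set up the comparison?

She should use 2 mM. A diamide dose needs recalibrating when it is carried from broth to selection plates. On LB-kanamycin agar, the heat-shocked library forms no colonies within 40 hours at even a fifth of this dose, so a plate screen calls for titration with the real library, pretreatment and inoculum. Here, however, the dose was established in the same medium, vessel and inoculum that the assay will use. Whatever causes the gap between broth and agar, her calibration already describes her experiment. Lowering the dose to one suited to plates would only weaken the challenge that is meant to separate the clones.

The procedure is as follows.

1. Grow overnight cultures of all 45 clones and the parent, handling them as for the original calibration. Ordinary kanamycin plates are suitable for maintaining the clones.

2. Prepare LB containing 2 mM diamide, and dispense 200 µL into one well for each clone and three wells for the parent.

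3. Add 10 µL of the appropriate overnight culture to each well.

4. Follow OD600 for 30 hours at 37 °C, using the usual reader settings.

5. Find the time at which each well reaches an OD600 of 0.5, and calculate the mean and standard deviation of the three parental times.

6. Subtract one standard deviation from the parental mean, and shortlist the clones that reach the threshold sooner than this. If the mean were 15 hours and the standard deviation 1 hour, for example, a clone would have to get there in under 14 hours.

Most colonies from such a selection do no better than the parent in broth, so a short list is normal and is no reason to change the dose. The student should run all 45 at 2 mM, rebuild the shortlisted mutations as clean deletions to exclude secondary mutations, and test those strains under the exposure that matters to her project.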